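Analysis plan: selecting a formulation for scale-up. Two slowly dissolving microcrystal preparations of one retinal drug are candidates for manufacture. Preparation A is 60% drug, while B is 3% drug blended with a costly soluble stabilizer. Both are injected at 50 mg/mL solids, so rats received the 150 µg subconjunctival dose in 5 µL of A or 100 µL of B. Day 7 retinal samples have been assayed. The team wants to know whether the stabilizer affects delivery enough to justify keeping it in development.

First, add a group receiving A diluted with saline to 100 µL, with drug and excipient masses unchanged. The existing groups differ twentyfold in volume, and that alone could favor A severalfold. Although a wide bleb touches more sclera, it may lose more drug through conjunctival blood and lymph flow. A direct comparison could therefore blame the stabilizer for an effect of volume, or conceal a real benefit.

We will run this group alongside repeats of both original conditions, verifying expelled doses, injecting posteriorly and logging reflux. Two geometric mean ratios will be reported with 95% confidence intervals. B versus A at 100 µL estimates the effect of composition. A at 5 versus 100 µL estimates the effect of volume. We will not substitute a correction factor, because the available evidence is too limited to supply one.

The stabilizer will be judged on the first ratio. The manufacturing choice will compare each preparation at its smallest reproducible volume. If B wins at matched volume but loses to concentrated A, we will try raising its drug content before abandoning it.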